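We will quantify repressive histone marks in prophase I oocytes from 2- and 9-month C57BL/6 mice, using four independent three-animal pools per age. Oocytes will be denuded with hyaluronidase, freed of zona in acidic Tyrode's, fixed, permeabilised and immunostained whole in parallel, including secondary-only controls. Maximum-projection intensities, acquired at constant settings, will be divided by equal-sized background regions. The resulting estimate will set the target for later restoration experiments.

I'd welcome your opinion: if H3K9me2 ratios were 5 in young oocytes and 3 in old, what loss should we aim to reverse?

Aim to reverse a 40% fall in the normalised H3K9me2 ratio, bringing old oocytes from 3 back to 5. Because a ratio of 1 represents background alone, this corresponds to losing about half of the signal above background, from 4 to 2. Both describe the same target, so state which scale you use.

One might wonder whether old oocytes simply admit less antibody. To explain this difference, age would have to roughly halve antibody access to the nucleus. However, you remove the cumulus cells and zona, then fix and permeabilise both groups in parallel. Fully grown prophase I oocytes are similar in size at these ages, so the antibodies have much the same distance to travel. There is little reason to expect a remaining barrier of that magnitude, and the lower ratio is reasonably read as reduced H3K9me2.

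Constant acquisition settings make the groups comparable, and the secondary-only controls will show how much fluorescence comes from autofluorescence and nonspecific secondary binding. Calculate a mean for each pool and use the four pools per age to put a confidence interval on the difference.

In the restoration experiments, stain young, untreated old and treated old oocytes together, and judge recovery against that run's young value. On your present numbers, a ratio of 4 would be half restoration and 5 would be full restoration.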